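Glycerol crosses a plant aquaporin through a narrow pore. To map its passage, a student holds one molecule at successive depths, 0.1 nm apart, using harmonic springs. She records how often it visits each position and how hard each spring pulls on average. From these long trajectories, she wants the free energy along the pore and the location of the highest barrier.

Bias-corrected histograms give F(x) + window offset + εf, and springs give F′(x) + εd. Once F is modeled as a Gaussian process, each ε contains both sampling error and whatever the kernel cannot represent. Only the former vanishes with longer runs. Equating noise to sampling variance can thus drive the length scale down until F chases residuals.

It follows that Var(εf) and Var(εd) should be two unknowns. Add each to its block's covariance diagonal, marginalize the offsets, and infer both jointly with kernel amplitude and length. Distrust lengths far below 0.1 nm.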